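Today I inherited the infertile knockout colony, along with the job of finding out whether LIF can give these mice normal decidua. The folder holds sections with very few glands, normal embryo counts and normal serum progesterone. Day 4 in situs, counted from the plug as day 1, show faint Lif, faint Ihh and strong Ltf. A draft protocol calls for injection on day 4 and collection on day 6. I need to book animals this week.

Faint Ihh with strong Ltf makes me doubt that these uteri are primed by day 4. If they are merely slow, the draft would have me inject too soon and wrongly call them beyond rescue.

I'll first profile Ihh, Hdc, Fst and Ltf on days 4 and 5 against day 4 controls, since the one-day delay is known from only one line. If mine catch up, I'll give 50 µg LIF or vehicle intraperitoneally at 09:00 on day 5, then check blue dye and COX2 on day 6.

For decidua, my day 7 mutants belong beside day 6 controls. Low Bmp2 and Wnt4, or vessels in the primary decidual zone, could mean that priming was still too short.

Diapause lets me test that. I'll ovariectomize both genotypes on the morning of day 4 and give 2 mg subcutaneous progesterone daily from day 5 to collection. On day 9 they get 25 ng subcutaneous estradiol and 50 µg LIF. I'll read attachment on day 10 and decidualization on days 11 and 13. Even normal decidua won't prove they can deliver pups.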